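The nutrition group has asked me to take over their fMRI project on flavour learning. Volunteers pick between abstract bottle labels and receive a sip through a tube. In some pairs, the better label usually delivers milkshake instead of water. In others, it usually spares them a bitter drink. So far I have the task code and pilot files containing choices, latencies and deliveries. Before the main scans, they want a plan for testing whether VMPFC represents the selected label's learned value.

Nothing in these files tells me how sure anyone felt. That matters most, because confidence grows with chosen value, Qc, and also correlates with VMPFC activity. A Qc effect could be borrowed from it. Accuracy and latency are inadequate substitutes, so I need a rating on every trial and a model in which both quantities compete.

1. I'll display labels for 1.5–3.5 seconds and reveal the button mapping after a jittered gap.
2. After the choice but before the sip, volunteers will rate their probability of having picked the better label, from 50% to 100%. I'll randomise and log the cursor's start.
3. To encourage honesty, I'll draw r between 50% and 100% on randomly selected trials. Ratings of at least r earn a bonus if the choice was correct. Lower ratings earn it with probability r.
4. Noisy values would handicap Qc, so I'll compare plain Q-learning with variants using context-relative outcomes and separate rates for confirming and disconfirming feedback. The winner must reproduce the learning curves.
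5. I'll model cue, response, rating and sip, giving the last three response side, cursor displacement and prediction error, respectively. Initially, the cue gets Qc, unchosen value (Qu) and any context value.
6. The decisive model puts Qc and confidence on one pooled cue regressor, with serial orthogonalisation disabled. I'll z-score both within person and run to make their weights comparable. Doing so within drink conditions would erase any confidence difference between them.
7. Using an independent VMPFC mask, I'll test both weights against zero and against each other with a paired t-test. Qc must survive before I claim value coding beyond confidence.
8. I'll inspect the predictors' correlation, refit with separate cues per condition, and test |Qc − Qu| and the previous rating.

If Qc drops out, value signals could still exist, since ratings might capture internal value better than my model does. My conclusion also may not extend to tasting without ratings.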